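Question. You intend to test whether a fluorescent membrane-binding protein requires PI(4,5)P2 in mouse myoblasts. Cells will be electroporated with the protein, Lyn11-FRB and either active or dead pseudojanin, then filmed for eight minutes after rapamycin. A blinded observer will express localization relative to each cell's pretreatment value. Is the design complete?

Model answer. No group escapes the preparatory intervention. If preparation pushes the readout in the treatment's direction, only the leftover effect gets measured. Migration assays suffer similarly when cells drift outward in a supposedly gradient-free control and that drift is deducted.

Here the common ingredient is Lyn11-FRB. It can lower one protein's membrane localization in COS-7 cells, by an unknown route, and might do so in myoblasts. Both groups would still start at 100%, and a muted response could pass for lipid independence.

Add protein-only and protein-plus-anchor samples with matched expression, DNA and timing. Compare their unnormalized membrane share of fluorescence, taking free fluorescent protein as the floor. Before accepting a negative, omit the anchor and compare constitutively active with inactive 5-phosphatase IV after about 14 hours.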